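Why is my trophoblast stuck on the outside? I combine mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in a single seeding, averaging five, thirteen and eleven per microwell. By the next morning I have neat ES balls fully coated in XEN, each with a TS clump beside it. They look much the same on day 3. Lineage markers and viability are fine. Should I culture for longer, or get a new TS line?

**Best answer:** Try cutting XEN to four or five first. Healthy cells with normal adhesion can produce exactly this arrangement. XEN–ES adhesion is roughly 0.8 nN, against roughly 0.6 for ES–TS, so XEN tends to win the ES surface. Eleven cells can take all of it. Five usually cannot, which lets TS gain a foothold before XEN spreads around the pair. Extra days probably won't help, because most rearrangement is over by 24 hours.

Run four, five, eight and eleven XEN cells side by side with your current ES and TS numbers. Image all three markers on days 1 and 3. Count a structure as correct only if one ES compartment directly touches one TS compartment and XEN encloses both. Don't reject patchy day 1 coats.

Even a suitable dose may yield only around 15% correct structures. Split ES or TS compartments are a different fault, linked to variable cadherin expression.

There is no firm cutoff, and not every lab sees the same behaviour, so check that contact actually returns. If it doesn't, compare one-hour doublet contact angles to rank your lines' adhesions.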